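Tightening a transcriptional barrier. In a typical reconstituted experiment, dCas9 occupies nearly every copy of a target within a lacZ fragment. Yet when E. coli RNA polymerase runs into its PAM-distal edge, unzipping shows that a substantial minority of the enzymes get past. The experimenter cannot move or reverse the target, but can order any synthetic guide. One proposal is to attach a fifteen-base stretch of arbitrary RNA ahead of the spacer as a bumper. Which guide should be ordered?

Choose an extension for what it pairs with. The bumper is likely to backfire, because polymerase removes the guide starting at its 5′ end, and dangling RNA probably eases the first separation from DNA. Order a 5′ inverted repeat of six or seven nucleotides that can pair with the displaced strand. This ties the bubble's two sides together and can reduce read-through severalfold. Test it against both the unextended guide and a noncomplementary tail under identical chase conditions. That last control matters, since the weakening rests on limited in vitro evidence and is unestablished in cells.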